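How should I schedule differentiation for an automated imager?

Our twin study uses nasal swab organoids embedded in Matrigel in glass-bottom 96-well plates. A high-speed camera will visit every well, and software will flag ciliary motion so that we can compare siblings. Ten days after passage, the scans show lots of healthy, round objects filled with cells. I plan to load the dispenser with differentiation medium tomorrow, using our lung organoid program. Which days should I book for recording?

The detail that matters is "filled with cells." Lung organoids expand as hollow cysts, while nasal ones mostly remain solid. In Matrigel the ciliated surface points inward, so a filled sphere probably has nowhere to put its cilia. Your lung program could leave the camera very little motion to detect, whatever the plate format. Make cavities first, which can bring dense beating to nearly every organoid.

1. Call tomorrow day 0 and save a baseline scan. Replace the expansion medium with Advanced DMEM/F-12 plus 1% each of HEPES, GlutaMAX and penicillin/streptomycin stocks. Leave out all growth factors and inhibitors, DAPT included.
2. Dispense the same medium fresh on day 2.
3. Rescan on day 4. More organoids should be hollow, and their lumens should be wider. Now give complete PneumaCult-ALI, with its supplements, heparin and hydrocortisone, plus 10 µM DAPT. Replace it every two days.
4. Book days 10–14 to inspect the luminal edges at roughly 400×. Mature cultures hold for about two weeks, so choose one early recording day for all twins.
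5. Have the software divide beating organoids by all organoids, including motionless ones. Keeping only flagged objects would conceal failed wells.
6. Confirm differentiation with acetylated tubulin staining, or with a rise in FOXJ1 and SNTN over expanding cultures.

If motion is scarce, look for absent lumens before extending DAPT. For a donor who stays solid, you can try several pretreatment lengths alongside a direct switch, though other durations are unvalidated.

The case for this step comes from one laboratory's qualitative observations, and experience elsewhere is mixed. Check it by running a few wells per donor on your original program and comparing beating fractions. Its effect on beat frequency is unmeasured, so keep the schedule identical for the wells in your sibling comparison.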